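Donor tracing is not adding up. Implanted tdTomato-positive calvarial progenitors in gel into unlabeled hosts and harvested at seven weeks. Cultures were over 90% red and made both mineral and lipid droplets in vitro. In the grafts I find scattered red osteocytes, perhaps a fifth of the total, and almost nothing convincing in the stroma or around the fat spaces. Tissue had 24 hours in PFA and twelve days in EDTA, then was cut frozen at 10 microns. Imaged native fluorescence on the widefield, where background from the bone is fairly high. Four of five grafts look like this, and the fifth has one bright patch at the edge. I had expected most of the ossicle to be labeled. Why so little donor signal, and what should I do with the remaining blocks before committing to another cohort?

Most likely the ossicles really are largely host-derived, with the imaging hiding some additional donor cells. Calvarial progenitors tend to make bone but contribute poorly to marrow stroma, and lipid droplets in culture don't predict fat formation in vivo. Many implanted cells also die early, leaving host cells to build the rest, especially if the gel contained BMP. The bright patch could be a pocket that survived near the blood supply.

Underdetection comes next. tdTomato usually survives PFA, EDTA and frozen sectioning, as your red osteocytes suggest, but thin stromal processes and adipocyte rims are easily lost in widefield background. Reporter silencing is third, and mainly a concern with a viral label. If your label depends on a lineage promoter staying active, cells could also switch it off as they differentiate.

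The quickest test is anti-RFP staining with a far-red secondary and DAPI, ideally on a confocal. Use three or more levels per graft, including the bright patch. Run unlabeled host bone, a no-primary control and, if available, similarly processed reporter bone alongside. Add perilipin for adipocytes and osterix for osteoblasts, and score only nucleated cells, since empty lacunae would lower your donor fraction. If your gel was Matrigel, the fat spaces may be leftover gel with no cell to label, so run Oil Red O on an adjacent section too, with a fat pad control. Spaces negative for both lipid and perilipin shouldn't count as either host or donor fat. Check that the patch isn't equally bright in other channels, which would suggest autofluorescence.

If the antibody reveals many more cells, detection was the problem and you can simply stain routinely. If the count barely moves, test for silent donor cells with genomic qPCR for tdTomato on spare sections, against known donor and host mixtures. Host blood cells will dilute that signal, so Y chromosome FISH is better if you happened to put male cells into females. Keep the blocks sealed at minus 80°C meanwhile.

If donor cells are truly scarce, run a small pilot harvested at one and three weeks to separate early death from later replacement. Early loss calls for smaller gels and fresher cells. If you need donor stroma and fat, include marrow stromal cells as a comparison.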